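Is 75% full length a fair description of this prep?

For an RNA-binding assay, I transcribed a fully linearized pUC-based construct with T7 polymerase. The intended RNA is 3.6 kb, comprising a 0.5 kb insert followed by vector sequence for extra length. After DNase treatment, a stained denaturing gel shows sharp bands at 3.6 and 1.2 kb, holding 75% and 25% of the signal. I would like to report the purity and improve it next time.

Best answer: Reporting 75% would overstate the share of molecules that are full length. Staining roughly tracks mass, so divide by length first. The short band gives S = 25/1.2 and the long band gives F = 75/3.6. The short fraction, S/(S + F), is 0.5.

Now see whether the replication origin lies 1.2 kb downstream of your transcription start. A pUC origin can end about half of T7 transcripts without appearing as a terminator on the map. The precise stop is uncertain, but you can test the idea: inserting DNA ahead of it should lengthen the small RNA by the same amount.

The real improvement is to stop using that backbone as padding. Redigesting it or copying it by PCR preserves the offending sequence. Subtract the distance to the origin's near edge from 3.6 kb, add at least that much insert, and end the template at 3.6 kb, ahead of the origin. Verify that there is just one T7 promoter, then repeat your gel on a small reaction in case the new insert also causes stops.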